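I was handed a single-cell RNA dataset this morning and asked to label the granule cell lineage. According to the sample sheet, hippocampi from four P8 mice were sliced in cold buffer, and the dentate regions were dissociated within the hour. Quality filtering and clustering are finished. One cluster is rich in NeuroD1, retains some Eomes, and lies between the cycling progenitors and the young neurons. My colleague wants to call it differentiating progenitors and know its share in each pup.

Is there any reason for me to distrust NeuroD1 here? The trouble I know of concerns bulk RNA from slices maintained in culture. There the transcript can linger at its starting level for a couple of weeks while about 90% of granule cell production disappears. For untreated cultures I would follow DCX and Hes5, tentatively expecting half by the third day and a fifth to a third later.

These slices were dissociated within the hour, though. They never went into culture, and I am looking at individual cells whose developmental states were established in the pup. The ordinary use of NeuroD1 as a stage marker applies.

I will annotate as usual. I will plot NeuroD1 alongside Eomes, Prox1, DCX and the cell cycle genes to place the cluster's boundaries, and keep my colleague's label. For each pup, I will divide the cells in that cluster by all its granule lineage cells and multiply by 100. Then I will send back the four values, described as percentages of recovered lineage cells.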